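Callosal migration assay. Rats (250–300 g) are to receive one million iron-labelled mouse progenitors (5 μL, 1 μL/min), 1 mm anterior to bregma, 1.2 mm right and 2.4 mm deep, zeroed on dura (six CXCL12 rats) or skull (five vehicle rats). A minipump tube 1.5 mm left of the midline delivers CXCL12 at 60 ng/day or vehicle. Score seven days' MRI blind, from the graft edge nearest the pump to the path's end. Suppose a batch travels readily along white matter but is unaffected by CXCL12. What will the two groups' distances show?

Let's draw the coronal section and put both needles on it. Each goes down 2.4 mm, but one starts at the dura and the other at the top of the skull. In rats this size, those surfaces are roughly 0.5–0.8 mm apart. So our CXCL12 grafts sit 2.4 mm below the dura, while our vehicle grafts sit only about 1.6–1.9 mm below it.

Now we add the corpus callosum. Here it is a band roughly half a millimetre thick, beginning a little over 2 mm beneath the dura. Our offset is about as large as the whole target. The CXCL12 grafts should land in or against it, and the vehicle grafts will tend to land in the overlying cortex, at best near the cingulum. For cells that travel readily along white matter, we have given one group much better access to the route across the midline.

Could the injection volume rescue us? Five microlitres corresponds to a sphere about 2 mm across, so some shallow grafts may reach the tract. But cells tend to lodge near the tip and reflux up the needle track, while those delivered into white matter spread along its fibres. We should expect some overlap between animals, without equal access. Measuring from the graft edge allows for initial spread, but neither that nor blind scoring corrects the tissue in which the cells started.

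So we will most likely see longer distances in the CXCL12 group, with paths running along the callosum towards the pump, and short or absent paths in most vehicle rats. It will look like chemoattraction even though this batch ignores CXCL12. We should zero both groups on dura and confirm callosal placement on an early scan. With placement matched, both groups should migrate well and by similar distances.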